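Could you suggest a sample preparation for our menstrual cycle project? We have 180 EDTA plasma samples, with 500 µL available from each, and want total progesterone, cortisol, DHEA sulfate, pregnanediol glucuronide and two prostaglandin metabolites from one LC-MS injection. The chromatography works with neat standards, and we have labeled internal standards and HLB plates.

Digest first, because precipitating proteins can drag bound analytes into the pellet. Skip phosphoric acid pretreatment, which can lower recovery.

After mixing in internal standards, add proteinase K to 0.4 mg/mL and CaCl2 to 5 mM. Shake for 15 minutes at 37 °C. Add 250 µL of 0.1 M ZnSO4 and 500 µL of cold methanol, then shake and centrifuge cold. Dilute 750 µL of supernatant with 450 µL of water and load onto HLB at this 25% methanol.

The evidence is limited, so compare endogenous yields with and without digestion beforehand.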